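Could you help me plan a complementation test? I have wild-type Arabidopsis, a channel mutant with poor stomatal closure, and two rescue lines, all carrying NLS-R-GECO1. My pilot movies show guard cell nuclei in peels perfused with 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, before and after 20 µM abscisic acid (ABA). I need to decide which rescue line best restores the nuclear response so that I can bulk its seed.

Change your recording buffer before ranking the lines. Even with 50 mM KCl, 20 µM CaCl₂ can drive nuclear fluctuations that resemble irregular ABA responses. They add peaks and raise baseline fluorescence, shrinking normalized amplitudes. A mutant may produce them normally despite responding poorly to ABA, so a failed rescue could look successful in your pilot movies.

1. Keep your full buffer for opening the stomata, allowing three hours in light.
2. Prepare a recording buffer of 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, with no added CaCl₂. You need no chelator.
3. Because this advice rests on one laboratory's experience with one sensor, first compare both buffers for the full recording duration, including a vehicle-only switch. Traces without calcium should stay flat. If they do not, look for calcium carryover and focus drift. Confirm that wild type still responds to ABA.
4. Perfuse each experimental peel with recording buffer and image every ten seconds for a five-minute baseline. Transfer peels one at a time, since prolonged calcium withdrawal could weaken responses.
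5. Apply 20 µM ABA in recording buffer and image for 45 minutes. Using full buffer here would introduce calcium as a second stimulus.
6. Finish with 100 mM CaCl₂ for five minutes to verify that silent nuclei have a working sensor.
7. Calculate y = (F − F₀)/F₀, where F₀ is the mean of the 30 baseline frames. Count rises and falls of at least 0.5 as peaks, checking that threshold against your noise. Obtain the area under the curve by summing (y₁ + y₂)(t₂ − t₁)/2 over consecutive frames.

Establish that the mutant differs from wild type under these conditions. Then bulk the line whose peak counts and areas most closely match wild type across independent plants.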